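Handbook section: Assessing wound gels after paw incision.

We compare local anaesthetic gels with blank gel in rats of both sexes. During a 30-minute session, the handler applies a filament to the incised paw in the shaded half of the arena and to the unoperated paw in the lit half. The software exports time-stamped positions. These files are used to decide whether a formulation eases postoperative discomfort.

These records arise from competition between a rat's liking for shade and its learning that shade brings discomfort. A gel can only show benefit if that learning occurs. In mice, one protocol can succeed in males and fail in females. The evidence is sparse and may not extend to rats, so check each cohort.

1. Plot each rat's percent time in light in six five-minute intervals, because whole-session averages can make learners and nonlearners look identical.
2. Subtract the first interval from the sixth to account for starting preference.
3. Examine blank-gel males and females separately before looking at any formulation. Each should favour shade overall but increasingly leave it, judged by mean change, confidence interval and number rising. Every later conclusion depends on this step.
4. Label a failing sex inconclusive and show its data, since even an excellent gel would look inactive there.
5. Compare active and blank changes directly wherever controls pass. Merge sexes only if both pass and behave similarly, because including a flat sex can halve the apparent benefit.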